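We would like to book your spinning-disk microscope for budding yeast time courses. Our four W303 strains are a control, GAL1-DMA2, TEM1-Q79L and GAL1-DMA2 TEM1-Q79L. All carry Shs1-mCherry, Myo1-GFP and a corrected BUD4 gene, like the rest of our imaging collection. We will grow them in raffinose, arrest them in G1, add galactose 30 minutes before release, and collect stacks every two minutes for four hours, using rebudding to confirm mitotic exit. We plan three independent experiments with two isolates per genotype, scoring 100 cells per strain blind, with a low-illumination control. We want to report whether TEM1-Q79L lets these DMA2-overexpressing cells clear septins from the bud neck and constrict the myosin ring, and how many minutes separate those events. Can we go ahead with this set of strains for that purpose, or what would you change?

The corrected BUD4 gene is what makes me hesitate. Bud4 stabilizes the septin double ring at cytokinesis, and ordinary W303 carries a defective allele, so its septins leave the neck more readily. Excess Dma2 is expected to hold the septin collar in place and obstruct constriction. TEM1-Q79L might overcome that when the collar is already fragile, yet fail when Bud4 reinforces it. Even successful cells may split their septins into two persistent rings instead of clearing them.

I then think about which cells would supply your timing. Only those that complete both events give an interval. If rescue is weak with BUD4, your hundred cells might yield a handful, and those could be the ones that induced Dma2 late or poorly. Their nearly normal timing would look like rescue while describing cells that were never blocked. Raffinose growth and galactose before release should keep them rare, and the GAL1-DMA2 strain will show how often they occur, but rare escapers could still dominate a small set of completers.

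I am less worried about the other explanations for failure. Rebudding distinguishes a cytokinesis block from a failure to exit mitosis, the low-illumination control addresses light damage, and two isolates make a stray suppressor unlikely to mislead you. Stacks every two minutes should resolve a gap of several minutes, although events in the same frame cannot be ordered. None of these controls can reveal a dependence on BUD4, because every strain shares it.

But does your claim require you to know about such a dependence? It would if you meant to extend the result to ordinary W303, or to combine these movies with growth or DNA content data from uncorrected strains and declare division fully rescued. You are asking only whether these particular cells clear septins and constrict the ring, and how far apart the events are. Your movies show both directly, and all four strains carry the same functional BUD4, so the comparison isolates the effect of TEM1-Q79L. Even weak rescue would be a valid answer, with GAL1-DMA2 alone telling you how many completers to expect from escape.

Go ahead and book the microscope with the four strains and the schedule you have. When scoring, distinguish collars that split, clear or persist, and give the fraction of cells completing both events alongside the interval, so readers can see how many cells those minutes describe. The result will stand as a measurement of septin clearance and ring constriction in W303 with corrected BUD4.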